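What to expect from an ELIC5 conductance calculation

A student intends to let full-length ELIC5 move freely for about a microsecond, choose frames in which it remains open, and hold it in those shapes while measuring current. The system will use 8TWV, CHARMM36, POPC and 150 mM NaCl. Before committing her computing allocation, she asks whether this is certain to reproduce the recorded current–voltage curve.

Her plan will repair the inward conductance, but it will not reproduce the entire curve.

Real ELIC5 conducts about equally in both directions. When its backbone is tied to the deposited model, outward conductance is correct and inward conductance is about a quarter of what it should be. Using relaxed snapshots raises the inward value roughly fourfold, bringing it near experiment. The outward value also rises, ending about three-quarters too high. The outward-to-inward ratio thus drops by more than half, with some rectification left over.

The procedure has four stages.

First, ease the protein out of its starting coordinates. Apply backbone restraints of 5 kcal/mol/Å² for 5 ns, taper them away over 20 ns, and equilibrate for another 25 ns.

Second, run four replicates of about 1 µs with neither backbone restraints nor voltage. Keep the agonist in place with restraints of 0.25 kcal/mol/Å². This stage matters most and should not be shortened to save time, because the RMSD takes 500–600 ns to level off. The lateral fenestrations and apical opening widen, while the pore narrows but remains wet and conducting.

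Third, select at least two snapshots from the plateau, confirming that each is open. Several other channel structures collapse when freed, so this inspection is a habit worth keeping.

Fourth, restrain each backbone to its own snapshot at 5 kcal/mol/Å². Run three 150 ns replicates at each of 0, ±100 and ±250 mV. Two snapshots require 30 runs, totaling 4.5 µs. Obtain current from net charge transferred per unit time, and divide by each nonzero voltage to obtain conductance.

Skipping the free runs would save about 4 µs but leave a fourfold error in inward current. She should commit the allocation, follow her plan, and report each polarity beside its recorded value, including the outward overshoot.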